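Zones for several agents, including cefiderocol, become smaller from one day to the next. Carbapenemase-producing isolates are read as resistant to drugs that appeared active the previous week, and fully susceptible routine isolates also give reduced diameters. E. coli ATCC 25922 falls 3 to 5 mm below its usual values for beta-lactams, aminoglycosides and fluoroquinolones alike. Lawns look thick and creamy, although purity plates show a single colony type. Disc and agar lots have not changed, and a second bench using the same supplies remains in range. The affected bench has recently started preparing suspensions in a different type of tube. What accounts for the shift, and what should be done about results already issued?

The inoculum is almost certainly too heavy because the new tubes are misleading the turbidity reading. Tube diameter, material and wall thickness affect both densitometers and visual comparison, so an apparent 0.5 McFarland can be much denser. That explains the thick lawns and smaller zones across drug classes on one bench.

To confirm, prepare ATCC 25922 in both tube types and test them side by side. A colony count should give about 1 to 2 × 10⁸ CFU/mL. Return to the original tubes, or recalibrate with standards in matching tubes. If zones stay small, check that densitometer against the other bench's, and make sure swabs are being pressed out.

Stop reporting from this bench until QC passes, then deal with the issued results:

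- Review everything since the tube change, or the last acceptable QC if that date is uncertain.
- Retest resistant, susceptible at increased exposure and borderline results from fresh subcultures, starting with carbapenemase producers, sterile sites and patients still on treatment. Don't correct zones by adding millimetres.
- Susceptible results are very likely to stand, because the error favours false resistance.
- Amend changed reports, phone clinicians where an active drug may have been withheld, and flag results as unreliable if the isolate is gone.

Record it as a nonconformity, and add tube type to your change control.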